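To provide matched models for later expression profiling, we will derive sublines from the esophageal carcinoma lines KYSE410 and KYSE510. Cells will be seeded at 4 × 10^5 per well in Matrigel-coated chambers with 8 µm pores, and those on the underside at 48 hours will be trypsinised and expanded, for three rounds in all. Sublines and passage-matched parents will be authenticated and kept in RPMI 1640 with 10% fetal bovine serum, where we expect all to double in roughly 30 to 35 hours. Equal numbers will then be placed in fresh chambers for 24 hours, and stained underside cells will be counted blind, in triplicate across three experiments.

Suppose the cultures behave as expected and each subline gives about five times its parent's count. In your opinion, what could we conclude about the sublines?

To reach the underside, cells must attach, cross Matrigel and squeeze through the pores, so repeated recovery enriches for those abilities. Faster division could also raise the count, but doubling times of 30 versus 35 hours give only about an 8% difference over 24 hours, far short of fivefold. Passage matching, authentication and blind, replicated counting make the comparison sound.

We could conclude that both sublines are substantially more invasive than their parents in this in vitro assay, and that the trait persisted through expansion. They are suitable matched models for profiling the expression changes associated with that invasiveness.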